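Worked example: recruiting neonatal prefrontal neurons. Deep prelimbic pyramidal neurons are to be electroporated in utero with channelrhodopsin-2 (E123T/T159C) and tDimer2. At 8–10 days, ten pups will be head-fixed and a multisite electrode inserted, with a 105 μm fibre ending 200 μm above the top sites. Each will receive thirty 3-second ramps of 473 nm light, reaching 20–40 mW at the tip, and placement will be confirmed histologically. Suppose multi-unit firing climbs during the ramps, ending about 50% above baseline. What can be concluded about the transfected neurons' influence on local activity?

Consider what a neuron beneath the fibre experiences. It sits in a small, head-fixed pup that regulates its temperature poorly, and its firing is sparse and temperature-sensitive. As each ramp begins, a transfected cell depolarises through channelrhodopsin. But 20–40 mW through a 105 μm core is roughly 2,300–4,600 mW/mm² at the tip, whereas the opsin needs only a few mW/mm². Even allowing for scattering, nearby cells receive far more than activation requires.

Every neuron there, transfected or not, is also warmed as blood and tissue absorb the light. A linear ramp delivers about 30–60 mJ, and three seconds is long enough for heat to accumulate and spread a few hundred micrometres, reaching the upper recording sites. A rough estimate is a rise of one to several degrees by the end. That alters channel kinetics and synaptic release and can change firing by tens of percent, the same order as the observed effect. The direction varies among circuits, but an increase is quite plausible. The tissue then cools between ramps, so the response would repeat across trials and pups, climbing with the light just as opsin recruitment would. Histology cannot separate the two.

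Light striking the electrode can also generate voltages. This is a smaller concern, because a smooth ramp produces mainly slow signals that spike filtering and waveform inspection should remove. Heat-driven spikes are real and would pass both checks.

The result therefore shows that illumination raises local firing, but the 50% cannot yet be attributed to the transfected neurons, since heating could explain much or all of it. Littermates electroporated with tDimer2 alone need identical ramps at matched power, geometry and body temperature, and only the excess over their response measures the effect of opsin activation. Lower powers and brief pulses evoking short-latency spikes would help confirm direct recruitment.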